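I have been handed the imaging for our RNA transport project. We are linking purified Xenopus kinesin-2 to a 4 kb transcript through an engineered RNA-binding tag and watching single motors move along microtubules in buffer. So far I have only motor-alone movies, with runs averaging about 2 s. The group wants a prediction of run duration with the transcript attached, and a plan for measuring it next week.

Normally I would calculate the drag, find it negligible, and predict 2 s again. That ignores what happens after detachment. A bulky transcript diffuses slowly, keeping the motor nearby where it could rebind within one frame. Two runs would then look like one.

Kinesin-1 with 3 kb of DNA suggests a planning increase of roughly 35-50%. Support for that is slim, and folded RNA on another motor may differ. I will pencil in 3 s and make sure that bleaching, movies and microtubules accommodate the tail of a 4 s mean.

Most importantly, I will label the RNA in a separate color, since empty motors could swamp the effect. I will fit carriers and empty motors with the same lower cutoff and bootstrap their ratio. With brief gaps and unchanged intrinsic detachment, τ_cargo = τ_bare/(1 − p), where p is the fraction of escapes converted to invisible rebinding.

Velocity should match, RNA alone should not stick, and a shorter transcript should lower the ratio. If we later anchor the RNA, tension should expose detachments as slips, so this factor would not apply.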